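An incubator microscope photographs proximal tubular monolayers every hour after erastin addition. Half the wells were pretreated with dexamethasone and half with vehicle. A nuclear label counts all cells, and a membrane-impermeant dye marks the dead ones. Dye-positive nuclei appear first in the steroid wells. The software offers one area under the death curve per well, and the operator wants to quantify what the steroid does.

Each image records accumulated deaths. If living cells die at rate h(t), and growth and detachment are negligible, survival is S(t) = exp[−H(t)], where H is the integral of h. Comparing the groups gives

R(t) = S_steroid(t)/S_vehicle(t) = exp[H_vehicle(t) − H_steroid(t)].

If the steroid merely advanced the same death curve, R could never exceed 1. However, dexamethasone has competing actions. Glutathione loss favors early death, while receptor-driven ferritin production may withhold the iron needed for later killing. Once accumulated risk in the vehicle wells becomes the larger, R passes 1 without any cell reviving. An area under the curve lets these opposite differences cancel.

Therefore, calculate R for every frame within each independent experiment, continuing until control death is extensive. Test treatment by time in a model that accounts for repeated imaging, and require R below 1 followed by R above 1 to call a reversal. Assay glutathione, ferritin heavy chain, and labile iron in sister wells during both phases. Crossing is established in only one line, and iron's role needs testing by ferritin knockdown.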